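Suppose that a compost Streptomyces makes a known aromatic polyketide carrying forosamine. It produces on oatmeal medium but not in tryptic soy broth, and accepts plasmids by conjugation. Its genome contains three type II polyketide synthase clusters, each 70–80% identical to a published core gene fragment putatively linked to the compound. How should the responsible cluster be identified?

All three candidates resemble the reference in genes that are conserved whatever the end product. Small differences in such resemblance probably reflect relatedness more than what a pathway makes. Here the fragment's own assignment is uncertain as well. Ranking against it could send the genetic work to the wrong locus, because the producer can rank lower on every core gene while a rival takes the database hit to a similar compound. Results across laboratories are mixed, so the ranking must be checked, and a low score is no recommendation in itself.

Begin with the compound's distinguishing feature, its sugar. Search the entire genome by tblastn with the spinosyn pathway's forosamine enzymes, SpnO, SpnN, SpnQ, SpnR and SpnS. Look for a full set in one place, with a glycosyltransferase close by. Scattered hits near 30% protein identity count for little.

If that set accompanies a complete minimal synthase, provisionally assign the whole molecule there, even when another cluster has better core scores. Those scores do not earn the rival a role in making the backbone. If the sugar genes fail to separate the candidates, record the origin as unresolved.

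Next compare transcripts from all three clusters on oatmeal and in soy broth. Inactivate the ketosynthase of the one that follows production, and accept the assignment when the compound vanishes and complementation brings it back.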